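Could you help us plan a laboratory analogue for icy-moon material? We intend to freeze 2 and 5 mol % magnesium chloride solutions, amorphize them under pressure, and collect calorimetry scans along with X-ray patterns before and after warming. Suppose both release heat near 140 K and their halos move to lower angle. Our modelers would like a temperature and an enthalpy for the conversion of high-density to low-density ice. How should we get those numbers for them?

First establish whether there is such a conversion to model. Densified, hyperquenched 5.8 mol % LiCl gives a similar exotherm and halo shift while apparently just relaxing, probably because it becomes mobile at nearly the temperature where water transforms. That mimicry is established only for that composition and preparation, and findings vary between labs, so examine each of your materials as follows.

1. Pressure-anneal it to expose any glass transition belonging to the dense state. One route is to warm to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench to 77 K. Treat pure water identically.

2. Heat both at 30 K/min at ambient pressure. This first scan matters most. Water shows a glass transition near 120 K, ahead of its exotherm. See whether your sample also has a separate, lower transition or only one large heat-capacity step.

3. Stop just beyond the exotherm to avoid crystallization, hold at 128 K for 30 minutes, cool and rescan. Expanded water has a feeble transition at about 128–136 K. A large one near 140 K in your sample would not by itself show relaxation. LiCl solutions that are frozen, pressure-amorphized and annealed can have one while keeping their lower transition and polyamorphic exotherm to about 10 mol %.

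4. Record diffraction throughout the warming of another dense portion. Water's halo jumps, with two halos briefly present together. Smooth drift supports relaxation only if calorimetry agrees, because overlapping broad halos can imitate it.

Where the dense and expanded states have distinct glass transitions, give the modelers the exotherm's temperature and enthalpy as those of a polyamorphic conversion. Where water shows the lower transition, your sample lacks it and diffraction agrees, supply the numbers as heat released by probable relaxation, and leave the name low-density amorphous ice off that product.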